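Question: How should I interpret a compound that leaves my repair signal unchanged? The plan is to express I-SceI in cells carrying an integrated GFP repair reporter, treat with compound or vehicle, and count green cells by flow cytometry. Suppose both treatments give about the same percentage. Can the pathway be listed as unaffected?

Not yet. A drug can make reporter cells fluoresce without the nuclease, as birabresib does in U251 EJ2-GFP cells, and that added background can offset a real drop in repair. Repeating the experiment will not remove it.

For every drug and reporter, run drug and vehicle without I-SceI, side by side at the assay's dose and duration. If the GFP-positive percentages match, keep your usual comparison. If the drug causes a rise that is sizable beside your normal nuclease-induced signal, treat the readout as confounded and measure repair with pre-cut, non-replicating reporter plasmids.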